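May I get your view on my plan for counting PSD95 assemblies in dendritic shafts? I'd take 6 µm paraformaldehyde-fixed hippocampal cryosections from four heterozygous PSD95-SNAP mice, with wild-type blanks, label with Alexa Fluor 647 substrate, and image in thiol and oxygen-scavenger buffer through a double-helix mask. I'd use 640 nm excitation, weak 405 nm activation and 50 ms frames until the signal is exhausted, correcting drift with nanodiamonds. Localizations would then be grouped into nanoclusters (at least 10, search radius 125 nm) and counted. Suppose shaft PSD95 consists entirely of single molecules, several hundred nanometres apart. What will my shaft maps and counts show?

Your grouping rule assumes that ten nearby localizations represent several molecules. That is more defensible with a label that emits briefly and then bleaches, or in a postsynaptic density already known to contain many copies. Alexa Fluor 647 in thiol buffer is chosen because it returns repeatedly from its dark state, and 405 nm light encourages that return. Imaging to exhaustion collects all of those appearances.

To cross your threshold, one dye needs only ten detections. A rough expectation is several to a few tens of switching cycles, with some spanning multiple 50 ms frames. Tissue background and the dimmer double-helix lobes will lose some events, but a substantial fraction of dyes should still pass. Their localizations will scatter by tens of nanometres, more along the optical axis, comfortably within your 125 nm radius. Molecules several hundred nanometres apart will mostly stay separate, so each can become a tidy nanocluster. Merging consecutive frames helps, but misses returns after long dark periods.

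Nonspecifically bound dye can do the same, although your wild-type blanks will estimate that contribution. They cannot reveal repeated counting of correctly labelled PSD95, so an excess over the blanks would not demonstrate assemblies. Heterozygosity and incomplete labelling reduce the number of visible molecules without stopping each from blinking.

I expect your shaft maps to show many discrete, apparently convincing nanoclusters, even though no assemblies exist. Their sizes will mainly reflect localization error, and their count will track the labelled single molecules that yielded at least ten detections. Before interpreting them, measure isolated, singly labelled SNAP proteins under matched conditions, ideally in tissue, and run the same analysis. Compare localization counts, timing and spatial spread with those of the shaft objects. A labelling dilution series would also help: monomers become fewer while keeping the same localizations per object, whereas assemblies also lose localizations per object.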